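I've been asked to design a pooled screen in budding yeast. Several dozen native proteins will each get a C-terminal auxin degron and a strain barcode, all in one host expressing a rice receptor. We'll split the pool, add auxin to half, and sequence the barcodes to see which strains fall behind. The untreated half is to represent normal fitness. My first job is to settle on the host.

My untreated pool could already be depleted. Plain TIR1 takes about 30% off C-terminally tagged GFP without auxin. Skp1-TIR1 spares it but works more slowly. Neither result is established for native proteins, so I can't pick a host by reputation.

I'll test the targets with each receptor and with none, alongside untagged cells, measuring abundance and growth before and after auxin. That separates tag effects from leak. Each target gets plain TIR1 unless it leaks too much. Those that do get the fusion, if it preserves them and depletes them in time, even if that means two pools.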